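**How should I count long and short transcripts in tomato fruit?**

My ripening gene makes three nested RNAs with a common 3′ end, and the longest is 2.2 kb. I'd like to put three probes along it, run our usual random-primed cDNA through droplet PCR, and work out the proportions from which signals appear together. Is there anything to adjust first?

You would overcount short transcripts, because random priming copies long RNAs in pieces that enter different droplets. One-step kits can also produce falsely partial patterns.

Copy high-quality RNA with SuperScript IV and one gene-specific primer downstream of all three targets, then partition at under 20% positive droplets. That recipe is established for a liver transcript family, and labs' experiences differ, so test your tomato assay on a nearly intact synthetic long form. If Poisson-corrected integrity is far below electrophoresis, verify the standard, then adjust priming and repeat. When they match, run your fruit.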